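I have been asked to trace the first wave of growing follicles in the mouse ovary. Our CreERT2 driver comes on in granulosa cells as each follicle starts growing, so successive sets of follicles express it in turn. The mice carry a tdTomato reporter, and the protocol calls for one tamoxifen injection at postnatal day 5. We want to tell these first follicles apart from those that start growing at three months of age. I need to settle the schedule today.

Could my dose also catch the later follicles? That happens when cohorts express a driver hours apart, because tamoxifen acts for a day or more. If the driver is stronger in the later cohort, an early dose can even label that cohort better. But my groups start growing nearly three months apart. The drug will be long gone by then, however much Cre the adult follicles make. I will give the single injection as written, include oil-only controls for leak, and read labelled follicles as the early group.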